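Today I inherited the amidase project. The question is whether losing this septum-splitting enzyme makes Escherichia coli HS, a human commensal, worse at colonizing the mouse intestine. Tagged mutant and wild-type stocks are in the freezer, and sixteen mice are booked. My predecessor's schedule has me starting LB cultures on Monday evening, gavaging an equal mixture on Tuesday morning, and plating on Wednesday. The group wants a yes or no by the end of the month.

By Tuesday morning those cultures will be stationary, which worries me. If this mutant is malformed only while it multiplies, it could cross the bile-rich upper gut in good condition and start dividing somewhere sheltered. A deficit of tens of fold might then read as less than twofold. Nobody knows how common that is, and the early-killing explanation is unproven, but I couldn't defend a "no" from this schedule.

So eight mice will get both strains in stationary phase, and eight will get both in exponential phase. I'll choose harvest times from each strain's own LB growth curve, examine length, width, branching, and chaining in the inocula, and match handling and colony-forming units across arms.

Each mouse yields CI = (mutant/wild type out) / (mutant/wild type in), using its own mixture's plate counts. I'll test log(CI) between arms and take the ratio of geometric means as the phase effect. Broth competitions and a brief bile challenge in each phase will help interpret any gap. If the arms disagree, my answer is that the defect depends on inoculum growth phase.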